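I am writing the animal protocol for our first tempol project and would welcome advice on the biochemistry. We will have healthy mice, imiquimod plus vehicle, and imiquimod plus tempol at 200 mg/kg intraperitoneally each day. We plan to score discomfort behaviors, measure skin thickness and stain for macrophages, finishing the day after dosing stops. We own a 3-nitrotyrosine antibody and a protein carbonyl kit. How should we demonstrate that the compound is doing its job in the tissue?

Use the antibody, and write a collection 30 minutes after dosing into the protocol. It is natural to expect nitrated protein to reflect damage accumulated over the whole course. With tempol, however, the signal dips within half an hour and is back at diseased levels a day later, even in mice with less discomfort and fewer macrophages. Your current endpoint could make an active drug look inactive.

1. Request a separate cohort for the blot, since a fresh injection could disturb behavioral scoring. Euthanize these animals 30 minutes after their last scheduled dose. If you must share animals, finish behavior and thickness measurements first, then give an additional injection on the endpoint day.
2. Put vehicle mice through the identical schedule, including the time since their last cream. Space the injections to suit your dissection speed, and snap-freeze each piece of skin as it comes off.
3. Retain tempol and vehicle groups for collection at 24 hours. These will tell you whether the effect persists.
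4. Prepare homogenates in 2% SDS buffer containing protease inhibitors, and run about 50 µg of protein per lane. Nitration affects many proteins, so integrate the entire lane and divide by a loading control such as GAPDH.
5. Establish that imiquimod plus vehicle raises the signal above healthy skin. Only then compare tempol with vehicle within each collection time.

If only the early samples show a reduction, report transient suppression and give the interval. Such a decrease is consistent with less peroxynitrite, but it does not identify the nitrating agent.

I would not rely on the carbonyl kit as a substitute, because carbonyls can rise with this disease without detectably responding to tempol. Also, support for the timing is limited and comes from male mice. Add an intermediate collection if you want to see how quickly the signal recovers in your animals.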